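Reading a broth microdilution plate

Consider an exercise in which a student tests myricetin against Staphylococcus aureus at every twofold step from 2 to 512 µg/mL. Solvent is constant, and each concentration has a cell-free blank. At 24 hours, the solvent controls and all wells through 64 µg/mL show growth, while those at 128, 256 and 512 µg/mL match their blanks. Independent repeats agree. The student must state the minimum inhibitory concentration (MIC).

The telling detail is that inhibition continues through every concentration above the first inhibited well. Some flavonols allow S. aureus to grow again at two to four times their MIC, which makes a screen confined to high doses unreliable. This student has a complete series with a single transition from growth to no growth. The ordinary reading therefore applies.

First, confirm that the controls are valid. Growth with solvent alone shows that the inoculum was viable and that the solvent did not prevent growth. Uninoculated medium should remain clear.

Second, account for the compound's own optical signal, since color or precipitate can be mistaken for cells. Percent inhibition at each concentration is 100 × [1 − (test − compound blank)/(solvent control − medium blank)]. A test well that matches its blank gives 100%.

Third, read the row from end to end and identify the lowest concentration that prevents growth. Here that is 128 µg/mL. The bottom wells contain growth, so the series needs no downward extension.

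Fourth, check agreement between repeats and report the value with its conditions. The student should write "myricetin MIC = 128 µg/mL at 24 hours," naming the strain, medium and range tested. There are no higher concentrations permitting growth to list, and there is no reversal to investigate with hourly growth curves. The determination is complete.

The value describes inhibition only. Myricetin can kill at high concentrations, but demonstrating that would require viable counts. Nor does this plate predict how kaempferol, galangin or quercetin will behave. Evidence for reversal is limited, and flavonol results are inconsistent across laboratories, so readers should establish the pattern for each new compound and strain with its own twofold series.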